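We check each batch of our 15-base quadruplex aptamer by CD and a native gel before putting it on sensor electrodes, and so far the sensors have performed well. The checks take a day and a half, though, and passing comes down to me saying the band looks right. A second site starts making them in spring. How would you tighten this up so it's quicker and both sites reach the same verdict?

I'd make CD against a shared reference the routine release test, add a short UV melt, and keep the gel for new oligo lots and borderline results. That should take about half a day. Your sensors work, so the aim is to put numbers on what you already accept.

Set aside a lot that made good sensors and send frozen single-use aliquots to both sites. Fix the buffer, potassium concentration and anneal in one protocol, for example 5 µM strand by A260, five minutes at 95 °C and a programmed cool over an hour. If the aptamer is thiolated, fix the reduction step too, since disulfide dimers can look normal by CD.

Run the reference alongside every batch, scanning from 220 to 320 nm at a set temperature and melting at 295 nm at 0.5 °C per minute. Reasonable starting limits are a CD peak within 2 nm of the reference, a concentration-corrected amplitude within 10% and a melting temperature within 2 °C. For gels, use densitometry, requiring perhaps 90% of the lane signal in a band that runs with the reference. Adjust these limits using your past good batches, and have a locked spreadsheet return the verdict. Allow one fresh anneal after a failure, then hold the batch for a gel.

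Before spring, have both sites test the same five or six blinded samples, including deliberately bad ones, such as one without potassium and one mixed with a non-folding oligo. That shows whether you agree and whether the test can catch a failure.

If the second site lacks CD, the melt plus a thermal difference spectrum is a reasonable substitute. If you both have HPLC, size exclusion can replace the gel at about half an hour per sample. Either way, test three electrodes per batch with a blank and a midrange target concentration, because electrode preparation may well differ between sites more than folding does.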